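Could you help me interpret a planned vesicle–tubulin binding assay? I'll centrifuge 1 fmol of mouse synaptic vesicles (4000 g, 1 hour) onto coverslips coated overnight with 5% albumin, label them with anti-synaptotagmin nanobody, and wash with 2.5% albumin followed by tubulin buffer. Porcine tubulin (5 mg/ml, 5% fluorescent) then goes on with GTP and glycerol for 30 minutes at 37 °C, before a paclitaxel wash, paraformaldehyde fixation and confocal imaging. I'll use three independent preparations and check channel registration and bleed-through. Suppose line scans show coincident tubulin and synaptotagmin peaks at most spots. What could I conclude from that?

The surface is the first thing to consider, because a sticky patch could capture vesicles and tubulin independently. To explain most spots, though, such patches would have to be about as small as the spots and hold most of the vesicles. Overnight 5% albumin followed by an albumin wash should leave little bare glass, and centrifugation delivers vesicles regardless of where any defects lie. I would expect a minor background, which a vesicle-free coverslip taken through the same steps would measure.

Crowding could also produce coincidence. One femtomole is about 600 million vesicles, or roughly a few per square micrometre if they all attached. However, 4000 g sediments such small vesicles inefficiently and favours clusters, and washing removes more. If you see well-separated spots, chance is unlikely to account for most of them matching, and rotating one channel will give you that baseline.

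The other reagents affect what kind of association you see. Tubulin at roughly 50 µM with GTP and glycerol at 37 °C can polymerize without help from vesicles. Paclitaxel then preserves polymer while weakly bound dimers wash away. Paraformaldehyde could crosslink bystander tubulin, but most free protein has gone before it arrives. Albumin can extract some fatty acids, and glycerol causes a brief osmotic stress, but neither should remove membrane-anchored synaptotagmin. The monovalent nanobody should not crosslink vesicles. None of these gives a good reason for tubulin to appear selectively at vesicle positions without binding there.

You could reasonably conclude that tubulin associates with immobilized synaptic vesicles, or small clusters of them, under polymerizing conditions and stably enough to survive washing. The result would not identify the binding partner, since synaptotagmin is only your marker and lipids or copurifying proteins could provide the contact. Nor would it show that vesicles nucleate microtubules, or distinguish bound dimers from short polymers at confocal resolution.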